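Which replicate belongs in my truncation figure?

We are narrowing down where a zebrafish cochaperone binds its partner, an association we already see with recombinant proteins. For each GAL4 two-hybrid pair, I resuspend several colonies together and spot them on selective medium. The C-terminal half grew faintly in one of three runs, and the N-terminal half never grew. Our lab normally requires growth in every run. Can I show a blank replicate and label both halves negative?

Neither half can be labelled yet. Real binding sometimes activates reporters in only one colony out of every five to twenty. A mixed spot then grows weakly if it happens to include a responder and stays blank otherwise, so your lab's rule can reject true partners.

Replace the spots with 100 single-colony patches for each half, the full-length protein and both empty-vector controls. Put every colony on medium lacking tryptophan and leucine, and on X-α-Gal medium that additionally lacks histidine and adenine. After three to five days, count how many viable colonies both grew and went blue on the reporter plate.

Put those fractions in your figure. A half is positive if it beats the controls by Fisher's exact test and does so again after retransformation, even though most of its colonies do nothing. If none of 100 responds, write "not detected" and give a 95% ceiling of about 3%.

There is little evidence on how common this pattern is. Your full-length counts and a pull-down with each half will help you check it.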